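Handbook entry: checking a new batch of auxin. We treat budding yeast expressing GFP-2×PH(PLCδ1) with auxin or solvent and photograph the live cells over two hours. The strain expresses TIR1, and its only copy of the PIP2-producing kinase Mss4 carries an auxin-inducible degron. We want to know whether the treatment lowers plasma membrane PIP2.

1. Identify how the treatment acts. A compound that binds PIP2 can leave labeling intact, probably because the probe outcompetes it, and testing it calls for partly lowering PIP2 first. Auxin here removes the enzyme that makes PIP2, so it has no need to compete with the probe.
2. Image the strain as it is, because ordinary turnover drains the lipid once synthesis stops.
3. Compare the percentage of membrane-labeled cells with the solvent control, which accounts for handling. Read a loss of labeling as a fall in PIP2.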